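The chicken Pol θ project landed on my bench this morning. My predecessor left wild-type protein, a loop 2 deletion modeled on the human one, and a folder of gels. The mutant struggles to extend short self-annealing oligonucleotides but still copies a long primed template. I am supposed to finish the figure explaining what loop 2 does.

Gels like these can arise when a deletion removes a useful loop, or when it clips one primer-holding hinge residue that difficult substrates depend on. The long template could look fine either way.

So I need to place both cut sites on a DNA-bound structure, watching for the boundary arginine. Then I'll restore that residue alone, remove just the floppy middle in another construct, and swap the arginine for alanine in wild type. Everything gets a broad dilution series. If the first two work and the swap hurts, my figure is about a hinge, at least for these oligonucleotides.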